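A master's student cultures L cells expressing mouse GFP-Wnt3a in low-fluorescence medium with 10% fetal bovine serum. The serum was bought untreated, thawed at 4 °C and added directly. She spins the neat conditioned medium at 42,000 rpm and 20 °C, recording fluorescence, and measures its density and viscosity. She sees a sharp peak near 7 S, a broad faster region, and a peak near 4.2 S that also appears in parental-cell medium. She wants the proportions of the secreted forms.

**Question 1. Does anything in the preparation change how she should read the profile?**

No. The concern arises when serum has been inactivated at 56 °C, which impairs formation of the Wnt3a–afamin complex and leaves a weakened 7 S peak beside mostly large assemblies. Her serum went from a cold thaw straight into the medium, so its afamin should be intact. She can analyze these runs as usual, with no heating comparison or afamin rescue.

**Question 2. How does she obtain the proportions?**

She first fits a c(s) distribution and standardizes it with s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). The symbols η and ρ are her viscosity and density readings, v̄ is partial specific volume, and w refers to water at 20 °C.

Next she marks the shared 4.2 S peak as albumin-associated background. She labels 7.0 S as the afamin complex, about 9.6 S as the probable trimer, and anything beyond as larger assemblies. She should find almost no monomer.

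Finally, she divides each region's area by the total. Heights would flatter the sharp peak, which typically holds only about a third of the signal, whereas the high-molecular-weight region holds about half. She gives no masses for the larger peaks, whose positions change with dilution.

**Question 3. Does the broad region mean that her sample has spoiled?**

No, such material is normal with intact afamin and appears to be active. She can check by measuring reporter activity per background-subtracted GFP fluorescence. Co-culture with cells secreting the Frizzled8 cysteine-rich domain should also draw signal to about 6.0 S, while sFRP2 draws less to about 5.4 S. To verify the 7 S label, she can deplete afamin and watch that peak shrink. Her report should note that sedimentation alone does not prove a trimer and that larger species may contain serum proteins.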